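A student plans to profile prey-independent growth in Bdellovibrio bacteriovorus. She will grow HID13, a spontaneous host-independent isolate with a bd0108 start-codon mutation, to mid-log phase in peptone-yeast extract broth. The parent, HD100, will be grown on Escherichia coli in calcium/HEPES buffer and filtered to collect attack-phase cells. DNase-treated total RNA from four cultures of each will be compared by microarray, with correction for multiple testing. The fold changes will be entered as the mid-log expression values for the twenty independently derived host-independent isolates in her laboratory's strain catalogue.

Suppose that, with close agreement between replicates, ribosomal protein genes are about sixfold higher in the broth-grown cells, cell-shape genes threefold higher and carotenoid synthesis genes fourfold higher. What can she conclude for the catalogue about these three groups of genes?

I'll start with what was sampled. Four cultures of HID13 tell me how reproducibly that isolate differs from attack-phase HD100. They say nothing about variation among twenty independently derived isolates, so the catalogue entries depend on those isolates being interchangeable.

For host-independent Bdellovibrio, I don't think they are. Separate isolates carry different bd0108 lesions, or sometimes none, and commonly have additional mutations that permit good growth without prey. They differ conspicuously in growth rate, in shape, from short cells to long spirals and filaments, and in pigmentation, from whitish to bright yellow. Those are the very traits associated with her three gene groups. A severalfold difference between isolates could erase a threefold or fourfold change, and such visible diversity makes that quite plausible for shape and carotenoid genes.

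I also need to consider the reference. Attack-phase cells do not replicate, whereas mid-log cells are making ribosomes, elongating and dividing. That difference, together with the richer medium, could account for the entire ribosomal increase and much of the cell-shape increase. I would therefore expect higher ribosomal expression in most growing isolates, but its size should vary with growth rate, and it isn't a specific signature of prey independence.

She can record the sixfold, threefold and fourfold increases for HID13 alone, labelled as mid-log broth growth relative to attack-phase HD100. For the other isolates, the ribosomal increase is a reasonable prediction of direction only, while I wouldn't assume that even the direction holds throughout for shape and carotenoid genes. Their entries should read "not measured". To fill them, she needs to assay each isolate at its own mid-log phase, for example by RT-qPCR of a few genes from each group.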